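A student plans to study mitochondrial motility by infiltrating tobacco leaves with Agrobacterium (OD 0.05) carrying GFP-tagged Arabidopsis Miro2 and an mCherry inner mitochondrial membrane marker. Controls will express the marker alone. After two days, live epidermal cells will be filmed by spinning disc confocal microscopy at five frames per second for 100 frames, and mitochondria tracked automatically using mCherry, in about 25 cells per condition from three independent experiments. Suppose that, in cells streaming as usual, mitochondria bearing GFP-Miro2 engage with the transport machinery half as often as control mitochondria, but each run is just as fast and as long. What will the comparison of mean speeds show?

Your mean speed will combine motor-driven runs with the intervals between them, so engagement frequency matters even when the runs are unchanged. Fewer runs of the same length mean less distance covered during each 20-second film.

One concern is that streaming cytoplasm carries disengaged mitochondria along. To erase the difference, that drift would have to be nearly as fast as the runs. Plant mitochondria normally alternate between slow wobbling and myosin-driven runs of up to several micrometres per second, even in streaming cells, so drift should narrow the gap without closing it.

The tracker could also hide the effect if it discards stationary objects or averages only moving segments, because you would then be comparing identical runs. Keep the pauses and weight tracks by duration. Five frames per second should be adequate to follow most runs.

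You should see a lower mean speed with GFP-Miro2, probably by less than half. As a rough illustration, running at 2 µm/s for 30% of the time and drifting at 0.3 µm/s otherwise gives 0.8 µm/s, while running for 15% gives about 0.55 µm/s. Report run frequency and within-run speed too, since these will show that the mitochondria move less often but just as fast.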